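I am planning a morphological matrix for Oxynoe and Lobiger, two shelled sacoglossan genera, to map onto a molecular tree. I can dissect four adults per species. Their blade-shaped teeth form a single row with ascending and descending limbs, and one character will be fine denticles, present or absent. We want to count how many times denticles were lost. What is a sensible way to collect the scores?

Each "absent" in that matrix will be a claim about an entire row of parts. Where a trait occurs on only some members of a row, partial inspection can overlook it, and limited resolution adds errors in the same direction. The mistakes accumulate as false absences instead of cancelling.

If you coded from the working tooth and its nearest neighbours, a species with scattered denticles could receive a zero. Set among denticulate relatives, that zero would become an evolutionary loss that never occurred.

There is reason to check, because one Elysia radula can include both edge types, with an old descending tooth denticulate although the active tooth is smooth. That finding rests on little material and has no established explanation. I can't say whether your genera behave alike.

Find out before fixing the character states. Expose both limbs in side view, take an overview, and number the teeth in each direction from the active tooth. Scan the full edge of every mature, accessible tooth by electron microscopy, carrying on even when the first few agree. Tilt apparently smooth edges, and exclude dirty, hidden or broken ones as unscorable. Keep the scores by position for all four adults. Where states coexist in an animal, code that explicitly, and don't count it as a loss or use that character alone to separate species.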